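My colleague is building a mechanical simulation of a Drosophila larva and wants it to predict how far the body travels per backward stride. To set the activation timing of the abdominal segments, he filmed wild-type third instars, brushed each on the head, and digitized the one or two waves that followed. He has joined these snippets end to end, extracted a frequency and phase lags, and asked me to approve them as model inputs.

I would refilm before fitting. Brushing produces a fleeting response, and splicing builds arbitrary joins into the rhythm that drives the model. Fasten a single strand teased from dental floss around each thorax and keep it on, so that the larva makes 3–10 backward waves in succession. Aim to indent the cuticle without injury, testing tension first because it is not standardized. Take timing from straight, unbroken bouts of at least three waves. Abdominal phases should approximate the isolated nervous system's, but label the period as constriction-induced, since natural reversals may differ in pace.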